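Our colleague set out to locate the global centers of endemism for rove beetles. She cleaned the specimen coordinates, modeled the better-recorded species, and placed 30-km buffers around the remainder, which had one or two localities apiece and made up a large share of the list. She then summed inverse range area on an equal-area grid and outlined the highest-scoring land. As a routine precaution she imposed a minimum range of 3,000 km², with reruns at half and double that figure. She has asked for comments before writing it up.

The precaution is far too small for these data. A beetle found once usually has a much wider range than its buffer, so inverse weighting turns collecting sites into islands of apparent endemism. Even her largest floor lets such a beetle count about 17 times as much as one spanning 100,000 km². Agreement among her reruns would prove little, because all of them carry that distortion. I recommend these revisions.

1. Retain every species and replace the weight with 1/(A + c), where A is range area. Begin with c = 60,000 km², roughly twenty buffer areas. This is the change that matters most, and it brings the contrast down to about 2.5.

2. Add the weights within each cell and designate the top 10% of land as centers.

3. Repeat for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km².

4. Select the smallest constant at which buffer-sized dots around collecting sites largely disappear and compact, well-documented centers remain. Overshooting erases those centers and approaches a plain species count. State which centers are sensitive to the selection.

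5. Compare the outcome with smoothed record density. To gauge the remaining bias, fit a random forest predicting log rarity from record density, climate, elevation, biogeographic realm and the rarity of better-known groups, such as vertebrates. Tune it by spatial cross-validation, then predict with density at its maximum everywhere. A substantial share of center area, perhaps a third, may drop out despite the damping. Any newly predicted centers should be presented as places to survey.

The starting constant rests on inspection of ant maps, without validation against true ranges, so her own comparison must decide. Flightless lineages with truly tiny ranges may call for less damping, because all ranges far below c get nearly the same weight.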